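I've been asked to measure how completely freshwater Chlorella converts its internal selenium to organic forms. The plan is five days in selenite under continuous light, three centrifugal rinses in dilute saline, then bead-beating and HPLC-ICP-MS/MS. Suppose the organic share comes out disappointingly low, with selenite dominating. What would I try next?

I'd be calling everything in the pellet "internal", although recovering two things together never shows that one encloses the other. Virologists find host RNA in the same gradient band as virus shells and can mistake it for cargo, yet it turns up there without any shells.

My fellow traveller would be selenite on the cell wall. It would swell the inorganic peak and make a good converter look poor, and I could waste weeks adjusting growth conditions. Saline does leave selenite on some marine algae, and phosphate removes more of it. For Chlorella, that's only a suspicion.

So I'll try three cold centrifugal washes with phosphate at pH 7.5. The marine recipe uses 25 mM, but I must drop its 0.6 M NaCl and match my medium's osmolality, which may mean less phosphate too. I'll split one culture and compare extracts after one, two and three washes, with and without phosphate. I want selenite per cell to flatten out with organic peaks intact. If both drop, I'll adjust salinity or spin force.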